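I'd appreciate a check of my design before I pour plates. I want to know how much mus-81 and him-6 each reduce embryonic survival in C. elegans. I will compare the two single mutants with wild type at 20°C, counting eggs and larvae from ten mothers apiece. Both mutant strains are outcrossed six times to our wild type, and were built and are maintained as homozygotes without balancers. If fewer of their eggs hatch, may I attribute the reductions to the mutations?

Hatching in a worm brood can depend on the stock the mother came from, even when she carries no balancer herself. Mothers of genotype mus-81; him-6 give no viable progeny when drawn from an nT1 stock, whereas those from an hT2 stock give enough to keep a line. That is why a zero from one balanced stock needs checking by another route before anyone calls the genotype lethal.

No balanced parent enters your comparison. Your single mutants propagate on their own, and outcrossing to the control strain is the usual protection against background differences, so the ordinary design is right.

Put L4 hermaphrodites on individual plates, running all three strains together. Move each mother daily until she stops laying. Count the eggs after each transfer, and count those still unhatched at least a day later. Calculate the hatched fraction for each whole brood, and compare strains with the mother as the unit of replication. Go ahead with the strains you have, and attribute clear reductions to the respective mutations.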